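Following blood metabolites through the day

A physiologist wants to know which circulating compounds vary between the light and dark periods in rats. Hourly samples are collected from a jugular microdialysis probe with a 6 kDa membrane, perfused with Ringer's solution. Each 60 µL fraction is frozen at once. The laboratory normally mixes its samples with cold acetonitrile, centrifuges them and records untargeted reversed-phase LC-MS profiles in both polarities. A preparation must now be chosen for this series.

The laboratory's normal preparation is suitable here.

Extra care is warranted when acetonitrile is added to whole serum or plasma. Those fluids are rich in albumin and other carriers, which are believed to take bound hydrophobic metabolites with them as they precipitate. Bringing such samples to 1% formic acid beforehand can raise signal and improve reproducibility.

These fractions, however, were collected across a 6 kDa membrane into a plain salt solution. Albumin, at about 66 kDa, remains in the bloodstream, and the metabolites that reach the vial are already unbound. There is no carrier protein for acid to act on, so pretreatment would only add handling and put acid-labile compounds at risk.

The work proceeds as follows.

1. Thaw the fractions on ice and combine 10 µL from each to make a pooled control. Use Ringer's solution passed through a clean probe as the blank.
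2. Transfer 40 µL of each sample, pool or blank to a tube. Add 160 µL of cold acetonitrile containing internal standards, and vortex for 30 seconds.
3. Chill for 30 minutes and centrifuge at 16,000 × g for 15 minutes at 4 °C. A very small or invisible pellet is normal.
4. Collect the supernatant. If the solvent distorts early peaks, dry all extracts and redissolve them in the starting mobile phase.
5. Inject in random order, with the pool at regular intervals, and divert the early salt front to waste.
6. Calculate each feature's coefficient of variation in the pool as 100 × standard deviation / mean. Set aside features above 30% and those prominent in the blank.

The remaining features can be compared between light and dark periods within each animal. They reflect unbound metabolites, scaled by the recovery of the probe, so the perfusion rate must stay constant throughout collection.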